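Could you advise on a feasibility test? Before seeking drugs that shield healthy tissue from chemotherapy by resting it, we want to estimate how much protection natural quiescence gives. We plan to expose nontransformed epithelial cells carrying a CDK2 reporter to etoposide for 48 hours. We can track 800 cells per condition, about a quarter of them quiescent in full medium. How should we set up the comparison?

People usually fear having too few resting cells, but about 200 is a workable number.

Look instead at what goes into your reference group. Blend responders with nonresponders and a large effect comes out modest. In a rubber-hand illusion, using a wrong-sided hand lowers ownership ratings while touch ratings stay high, so a combined score can miss it.

Here the blend forms after dosing. DNA damage sends cycling cells into quiescence, and those cells outlast the ones that carry on. Count them all as cycling and your unprotected reference contains protected cells, which could sink a worthwhile project.

Pretreatment labels are therefore insufficient. Image every 12 minutes, from a day before etoposide to the end, and analyse three kinds of lineage: quiescent at dosing, converted afterwards, and active throughout. Start by counting as converted those whose daughters' cytoplasmic-to-nuclear ratio stays at or below 0.5 from three hours after anaphase, or that fall below 0.6 without dividing. Then run p21 knockouts, which lack spontaneous quiescence, with drug and vehicle. Extra drug-induced death would support protection, though p21's other jobs prevent proof.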